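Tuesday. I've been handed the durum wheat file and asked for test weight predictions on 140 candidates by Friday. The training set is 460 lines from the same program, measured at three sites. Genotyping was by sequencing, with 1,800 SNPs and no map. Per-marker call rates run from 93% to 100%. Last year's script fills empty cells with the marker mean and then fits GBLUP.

A rushed report could overstate accuracy by pooling families, since merely telling good families from poor ones earns a respectable correlation. I'll need within-family figures as well.

Does the filling step need changing? Means become costly when a large share of calls is absent, say half or more, because lines get dragged toward the population average and their relationships fade. In that case I would try random forests and judge them by cross-validated trait prediction, however dismal their recovery of masked calls.

But my worst marker lacks only 7%. Observed calls already carry nearly all the relationship information, and means generally suffice up to roughly 20% missing. I see no reason to spend time on a heavier imputer.

The script stays. I'll calculate each marker's mean over all 600 lines, insert it unrounded, build the relationship matrix and fit GBLUP to site-adjusted test weights. Repeated five-fold cross-validation will give me overall and within-family predictive correlations. Then I'll refit on all 460 training lines and send the 140 predictions with those figures attached.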